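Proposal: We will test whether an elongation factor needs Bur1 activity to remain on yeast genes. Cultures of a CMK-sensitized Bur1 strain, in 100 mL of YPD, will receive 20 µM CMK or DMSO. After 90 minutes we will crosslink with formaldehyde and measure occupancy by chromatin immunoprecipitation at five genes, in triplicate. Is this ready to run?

Review: Nothing is observed between the treatment and a fairly distant endpoint. Cells adjust during such intervals, and an initial change can shrink or even reverse. Fly larvae offer an example: blocking fat export through dynamin fills the gut with droplets within hours, yet a day later few remain, possibly because uptake also fails.

Your factor might likewise leave and return unseen. In liquid, Bur1 substrate phosphorylation can be partly restored by 60–90 minutes, probably as cells replenish the kinase and free inhibitor wanes. You could wrongly report that binding is independent of Bur1.

Please revise the timing first. Other groups' experience is mixed, so run a substrate immunoblot at 0, 15, 30, 60 and 90 minutes, and plan to crosslink at about 15 if phosphorylation has fallen. For longer exposure, try fresh CMK every 20–30 minutes, treating the parent identically and verifying by blot. Validate the strain by spotting dilutions on 10 µM CMK agar, which can stop growth for days even when liquid inhibition is brief.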